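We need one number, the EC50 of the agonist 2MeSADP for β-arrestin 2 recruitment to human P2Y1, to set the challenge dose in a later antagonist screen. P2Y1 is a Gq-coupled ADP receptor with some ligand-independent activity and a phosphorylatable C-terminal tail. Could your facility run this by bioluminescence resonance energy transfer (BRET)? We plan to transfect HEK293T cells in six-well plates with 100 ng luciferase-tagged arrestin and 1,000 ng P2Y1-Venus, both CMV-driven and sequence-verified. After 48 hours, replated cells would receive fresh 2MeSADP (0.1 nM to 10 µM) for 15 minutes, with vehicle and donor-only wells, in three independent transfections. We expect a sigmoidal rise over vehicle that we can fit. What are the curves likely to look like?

The dose range looks sensible, since 2MeSADP is a potent agonist and five decades should span its curve. Making it fresh limits breakdown, the phosphorylatable tail gives arrestin something to bind, and fifteen minutes is a reasonable time for recruitment. Tenfold more acceptor DNA than donor DNA is also a normal way to favour BRET.

For a rise over vehicle, though, there has to be free arrestin left to recruit. Here a small amount of tagged arrestin meets a heavily expressed receptor that already has some activity without ligand. Even a small active fraction of that much receptor could occupy much of the donor. HEK293T cells also release ATP and ADP, particularly when handled, so the receptor may be stimulated before we add anything.

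If the assay works as you hope, vehicle wells will sit fairly low and agonist will lift them to a clear plateau. If arrestin is largely recruited already, vehicle wells will sit high and the curves will be flat or shallow, perhaps with a small rise that still yields a fitted but unreliable EC50. Could your controls tell us which had happened? Donor-only wells correct for luciferase bleed-through, but a high signal above them could be either real recruitment or random collisions with abundant Venus. Vehicle subtraction hides the baseline, and three transfections at the same ratio would reproduce the problem. A flat curve could then be mistaken for a receptor that doesn't recruit arrestin.

I can't say how much of the window would be lost, but I think a raised baseline with a compressed response is a real risk at 1,000 ng. That matters doubly because your antagonist screen needs the same window. Apyrase could remove released nucleotides, but it may also degrade your agonist and wouldn't stop ligand-independent activity. Lowering receptor expression is the simpler thing to try.

So I'd have us run one pilot first, holding arrestin at 100 ng and using about 30, 100, 300 and 1,000 ng of receptor, balanced with empty vector. At each level, compare vehicle, saturating 2MeSADP and the P2Y1 blocker MRS2500, where a drop below vehicle would reveal basal recruitment. Then we'd run your three full curves at the level with the best agonist window and keep that level for the screen.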